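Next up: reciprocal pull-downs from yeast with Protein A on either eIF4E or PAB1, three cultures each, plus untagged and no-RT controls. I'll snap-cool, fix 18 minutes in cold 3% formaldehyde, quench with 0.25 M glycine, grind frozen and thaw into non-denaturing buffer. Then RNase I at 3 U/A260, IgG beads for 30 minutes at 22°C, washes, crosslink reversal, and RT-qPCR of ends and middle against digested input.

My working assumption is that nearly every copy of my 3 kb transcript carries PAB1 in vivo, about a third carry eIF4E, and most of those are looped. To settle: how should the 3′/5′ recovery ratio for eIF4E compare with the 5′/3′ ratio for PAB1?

I'll start with the population each bait samples. Recovery of the bait's own end reflects all the transcripts carrying it, while recovery of the opposite end reflects the looped subset. If I take 100 transcripts, about 100 carry PAB1 and 33 carry eIF4E. Reading "most" as roughly 80%, about 27 are looped. With perfect preservation, the eIF4E 3′/5′ ratio would be 27/33, or about 0.8, and the PAB1 5′/3′ ratio would be 0.27. The same loops are being divided by populations that differ threefold.

My first concern is how well those complexes survive. Bead capture cancels within each ratio, and digested input corrects for amplicon differences, but broken bridges lower both ratios. Since both pull-downs depend on the same bridge, that loss should largely cancel between them. Unequal retention of the two RNA ends cancels less well, because it pushes the ratios in opposite directions. In a simple model, the 5′ fragment would have to be retained about 1.7 times better than the 3′ fragment to erase the difference. With fixation, non-denaturing buffer and amplicons close to both ends, I have no particular reason to expect that much bias in that direction, though it makes the exact factor uncertain.

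I also wonder whether incomplete digestion could leave the ends joined by RNA, pushing both ratios towards one. Across 3 kb, even one cut per 500 bases would leave well under 1% intact, so this seems unlikely. Low recovery of the middle amplicon would confirm it.

I therefore expect the eIF4E 3′/5′ ratio to be roughly three times the PAB1 5′/3′ ratio, after allowing for the background seen in the middle. Both may fall well below their ideal values, for example to 0.24 and 0.08 if 30% of bridges survive, so I wouldn't read either as an absolute looped fraction.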